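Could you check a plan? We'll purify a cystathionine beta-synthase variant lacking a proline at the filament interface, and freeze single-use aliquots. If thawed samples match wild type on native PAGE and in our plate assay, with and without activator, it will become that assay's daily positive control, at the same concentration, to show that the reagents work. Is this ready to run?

Repeated thawing is the usual worry with a control enzyme, but your single-use aliquots remove it.

What catches my eye is an altered assembly contact, approved by tests that don't require full assembly. Such tests exaggerate success whenever the goal lies a step beyond them. Cold salt washes, for example, overcount DNA loaded into the protein ring cohesin, because a partly loaded state withstands them too. Likewise, your variant could have normal gels, activity and activation, yet show almost only dimers on a cryo-EM grid, defeating anyone who set out to trace filaments.

That error needs a gap between what is tested and what is wanted, and you have none. You want a signal in the very assay, at the very concentration, that you will have tested. Whether dimers or filaments supply it, it shows that the reagents work. Make your comparison and use the aliquots as planned.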